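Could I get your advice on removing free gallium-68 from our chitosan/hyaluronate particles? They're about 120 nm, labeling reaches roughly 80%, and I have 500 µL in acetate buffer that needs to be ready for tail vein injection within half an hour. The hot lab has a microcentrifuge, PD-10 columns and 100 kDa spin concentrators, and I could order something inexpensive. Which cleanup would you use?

I'd use a PD-10. It takes about ten minutes, exchanges the acetate for your injection vehicle, and is gentler than pelleting or spin concentration, which can aggregate chitosan particles.

1. Before labeling, equilibrate the column with 25 mL of an isotonic vehicle your particles tolerate. I'd choose 5% glucose, since PBS can destabilize these particles.
2. Load your 500 µL, let it enter the bed, then add 2 mL of vehicle. This first 2.5 mL of eluate should contain little activity.
3. Elute with more vehicle, collecting 0.5 mL fractions. Expect the particles mainly in the next 1 to 1.5 mL, ahead of soluble gallium.
4. Pool the two or three hottest early fractions, leaving the tail, and measure the column's activity to gauge losses.
5. Pass the pool through a small, sterile 0.22 µm PVDF syringe filter, which is cheap to order. Desalting electrostatic particles can itself create aggregates that could lodge in the lungs.
6. Run iTLC in 0.1 M citrate, where particles stay at the origin and free gallium migrates. Aim for at least 95% purity, and check pH and appearance before injecting, typically 100 to 150 µL per mouse. Calculate the dose from the filtrate's activity.

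Do a cold run first to check recovery and size by DLS before and after filtering, because chitosan can stick to the column or membrane. Aim for one peak with a PDI below about 0.3. If column losses are high, passing unlabeled particles through beforehand and rinsing well may help. Also keep labeling around pH 4 to 4.5 and run a particle-free blank once, since colloidal gallium can stay at the iTLC origin and pass for product.

The main drawback is two- to threefold dilution, on top of losing about 26% to decay in half an hour. If that leaves too little activity per injection, use only the peak fraction, or order PD MiniTrap G-25 columns, which take 500 µL and elute in 1 mL by gravity.

Keep the 100 kDa concentrators as a fallback if column recovery stays poor. Try about 2,000 to 3,000 g in short spins with two washes, never letting the membrane run dry, and confirm that the size holds.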